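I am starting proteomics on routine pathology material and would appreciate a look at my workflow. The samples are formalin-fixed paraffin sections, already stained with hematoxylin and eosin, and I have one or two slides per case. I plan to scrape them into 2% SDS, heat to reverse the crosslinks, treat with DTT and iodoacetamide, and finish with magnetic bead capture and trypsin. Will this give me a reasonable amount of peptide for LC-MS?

Make one change: move the bead clean-up ahead of DTT and iodoacetamide. Treating crude H&E lysate with these reagents can sacrifice up to four fifths of your peptides, whereas washed proteins yield about as much as those from unstained tissue. Eosin is probably responsible.

Keep both reagents out of the extraction buffer. Add SP3 beads at ten times the protein mass and 2.5 volumes of acetonitrile, and shake for 10 minutes. Give the beads two 70% ethanol washes and one acetonitrile wash.

Now suspend them in 80 µL of 50 mM ammonium bicarbonate. Use 10 mM DTT at 50 °C, then 20 mM iodoacetamide at 22 °C in darkness, for 45 minutes each. Digest with trypsin and clean the peptides to remove leftover SDS.

The size of the effect is uncertain outside human brain. Try both orders on expendable stained and unstained sections from several cases, and compare yield per amount of tissue with a fluorometric peptide assay. Identification counts from equal peptide injections will not reveal the loss.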